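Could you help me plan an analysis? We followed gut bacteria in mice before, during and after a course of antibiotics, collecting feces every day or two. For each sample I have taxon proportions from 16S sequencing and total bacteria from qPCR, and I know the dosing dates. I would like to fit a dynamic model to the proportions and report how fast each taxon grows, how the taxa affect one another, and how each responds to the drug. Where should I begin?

Begin with the qPCR totals, because they determine what you can report. Divide them by their overall mean to get the scaled load N, and compute its variance. Well below 1, fits to proportions and to absolute abundances should agree reasonably. Near or above 1, which antibiotics can produce, their growth rates may not agree at all. Interactions hold up fairly well, and drug effects hold up best.

You would not guess this from the log-ratio Lotka-Volterra model, with proportions p, dosing u and reference taxon D:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting proportions sets N to 1. Although N multiplies only the interactions A, growth g suffers most, possibly because the intercept absorbs the missing load effect.

Then proceed as follows.

1. Smooth the proportions of your K taxa as (p + ε)/(1 + Kε), starting at ε = 0.001. Multiply by N for absolute abundances.
2. Choose as D the always-present taxon with the lowest variance of Δlog p/Δt.
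3. Regress log-ratio changes per day on the preceding proportions and dosing. Separately, regress log-abundance changes per day on the preceding abundances and dosing.
4. Use ridge for both, since elastic net may zero different terms. Tune separate penalties for g, A and B by holding out whole mice.
5. Subtract D's parameters from the absolute fit, and correlate the fits within each parameter class.
6. Re-express drug effects by subtracting that of the taxon steadiest during dosing.
7. Compare held-out forecasts with a no-change baseline. Good forecasts do not validate growth rates.

If the variance is high, leave relative growth rates uninterpreted. Report other coefficients as differences, and distrust the signs of weak ones. Log-ratios cannot describe true extinction or colonization. The threshold rests on little evidence, and variances far above 1 are untested, so let step 5 check it, remembering that agreement is not biological proof.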